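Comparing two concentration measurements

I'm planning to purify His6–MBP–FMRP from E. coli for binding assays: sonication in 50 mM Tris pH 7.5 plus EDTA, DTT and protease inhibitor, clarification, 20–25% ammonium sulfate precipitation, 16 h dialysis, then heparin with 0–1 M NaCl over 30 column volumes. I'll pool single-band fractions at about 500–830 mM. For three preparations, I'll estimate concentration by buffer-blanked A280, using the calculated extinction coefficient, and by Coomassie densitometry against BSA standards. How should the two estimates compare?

A calculated extinction coefficient works for a pure, soluble protein whose absorbance comes from tryptophan and tyrosine. Your fusion has plenty of both, so the main question is whether anything else absorbs. FMRP binds RNA, your procedure has no nuclease step, and a single Coomassie band would not reveal nucleic acid. RNA absorbs roughly ten times as strongly as protein per mass at 280 nm, so 5% by mass could inflate the estimate by about half.

Your purification works directly against that carryover, though. The low ammonium sulfate cut leaves much of the free nucleic acid behind, and EDTA destabilises ribosomes. Heparin then competes for the protein's RNA-binding surfaces, while nucleic acid is not retained by the negatively charged resin. By 500–830 mM NaCl in a long gradient, the protein has been washed extensively under conditions that weaken RNA binding. Substantial contamination is therefore unlikely. You can confirm this from the same spectrum: an A260/A280 near 0.6 indicates clean protein, whereas a value approaching 1 would make A280 unreliable.

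Densitometry assumes that your protein binds about as much dye per microgram as BSA. BSA stains relatively strongly, so other proteins often read somewhat low. Your fusion is large and well supplied with basic and aromatic residues, however, so I would expect a modest, consistent bias. Faint truncation products would similarly contribute a little to A280 without appearing in the main band.

The two estimates should agree reasonably well across your three preparations, as a rough guide within 20–30%, with A280 perhaps slightly higher. Use the extinction coefficient and molecular mass of the entire fusion, and keep the bands within the linear range of the BSA standards. With a normal spectrum, A280 is a sound value for your binding assays.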